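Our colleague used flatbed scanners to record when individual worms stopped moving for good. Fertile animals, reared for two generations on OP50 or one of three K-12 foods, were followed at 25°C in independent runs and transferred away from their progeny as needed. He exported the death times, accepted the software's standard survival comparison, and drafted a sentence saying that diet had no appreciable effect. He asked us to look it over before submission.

Bacterial food at 25°C mostly changes the risk of dying before about day 10 of adulthood, however the deaths are detected. Worms that survive this period on OP50 can last as long as the others, or slightly longer. The standard logrank test works best with a constant mortality ratio, so it can miss a mean difference of roughly 15% here. The draft's conclusion is therefore unsupported, and we recommend these revisions.

1. Keep one row per worm, giving its food, run, last day, and status. Code deaths as 1 and lost animals as 0.

2. Most importantly, compare each K-12 food with OP50 by generalized Wilcoxon. With R's survival package, run `survdiff(Surv(day, dead) ~ food + strata(run), data = pair, rho = 1)`. This multiplies observed minus expected deaths by pooled survival, so early differences count most. Correct for the three comparisons, for example by Holm's method.

3. Retain the logrank results, and identify the new analysis as post hoc. Confirm it in a new run with Wilcoxon declared primary beforehand. Simply taking the smaller p-value inflates false positives.

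4. Replace "no appreciable effect" with each difference in Kaplan-Meier mean lifespan and its confidence interval. Add the ages at 75% mortality. A logrank p-value cannot limit the number of days gained, and neither can one hazard ratio averaged over life.

5. Bin the scanner times into days and calculate −ln(1 − deaths/number at risk). Average across runs, ideally at least five, and plot against age on a log scale. Look for an early gap that closes and that recurs between runs. This matters because the evidence for the pattern comes from one laboratory. Parallel lines or a late gap would favor logrank in future work.

If an early benefit is confirmed, the manuscript should call it reduced early mortality. It would not establish slower aging.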